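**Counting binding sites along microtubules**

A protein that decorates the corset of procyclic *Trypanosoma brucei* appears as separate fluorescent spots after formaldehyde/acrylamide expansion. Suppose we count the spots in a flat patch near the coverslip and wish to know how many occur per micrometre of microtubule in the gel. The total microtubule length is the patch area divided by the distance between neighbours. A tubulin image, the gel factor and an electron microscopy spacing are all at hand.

A hasty calculation using electron microscopy spacing times the gel factor underestimates spot frequency by about a fifth. Corset spacing here is roughly a quarter wider than that product, even though cell length follows the gel, so the patch holds less microtubule than predicted.

Instead, search the tubulin image's whole Fourier spectrum for the strongest periodic band, which should reproduce most of the stripes when inverse-transformed. Its reciprocal frequency is the spacing, d. For N spots in area A, calculate Nd/A, and report spots per expanded micrometre alongside d and the gel factor.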